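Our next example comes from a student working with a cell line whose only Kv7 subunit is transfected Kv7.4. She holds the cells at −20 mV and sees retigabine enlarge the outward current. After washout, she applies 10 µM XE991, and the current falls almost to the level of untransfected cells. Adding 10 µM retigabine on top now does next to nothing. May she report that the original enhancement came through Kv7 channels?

Traces like these arise because an opener boosts whatever current a blocker leaves. With Kv7.5-containing channels, 10 µM XE991 leaves about half, so retigabine can push current back above baseline and seem to be acting elsewhere. Her cells, however, have only Kv7.4, which this dose blocks well, leaving little to rescue. The usual reading is right, and she can report a Kv7-mediated enhancement. Findings on blocker sensitivity are mixed between laboratories, so check the depth of block in your own cells, as her untransfected comparison already does.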